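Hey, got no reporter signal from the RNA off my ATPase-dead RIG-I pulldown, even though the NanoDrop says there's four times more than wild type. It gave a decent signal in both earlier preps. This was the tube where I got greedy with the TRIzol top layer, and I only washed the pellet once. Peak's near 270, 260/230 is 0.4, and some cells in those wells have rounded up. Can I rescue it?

Yes, probably. A 270 nm peak and a 260/230 of 0.4 point to phenol and guanidinium carryover. Phenol inflates the NanoDrop reading, so you likely transfected much less RNA than intended, along with something toxic. With two good earlier preps, there's no reason to blame the mutant.

1. Bring the sample to 200 µl with RNase-free water, add 200 µl chloroform, shake, and spin at 12,000 g for 5 minutes. Take the top layer, leaving a generous margin, and repeat once.
2. Add 0.1 volume of 3 M sodium acetate (pH 5.2), 1 µl GlycoBlue and 2.5 to 3 volumes of ethanol. Leave at −20 °C for an hour or overnight.
3. Spin at full speed for 20 to 30 minutes at 4 °C, then wash twice with 1 ml of 75% ethanol.
4. Spin briefly, remove the last droplets, air-dry for about 5 minutes and dissolve in 10 to 15 µl water.
5. Look for a peak back at 260 nm, and quantify with Qubit RNA HS or RiboGreen. Expect much of the fourfold excess to disappear. The 260/230 should improve, though it can stay low in clean, dilute samples.

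A low-elution RNA cleanup column is a good, quicker alternative if you use the protocol that retains small RNAs. Either way, clean the wild-type sample alongside so the losses are comparable.

Repeat the reporter assay on fresh cells at two or three doses, with a mock transfection and an earlier good prep if you have any left. If cells still round up more than with wild type, clean it again on a column. If they look healthy but stay silent, check the RNA on a Bioanalyzer Pico chip or by RT-qPCR for a known ligand, and redo the pulldown if it's degraded or missing.

Next time, leave the last fifth of the aqueous layer behind, or use a phase-separation gel tube, and wash the pellet twice.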